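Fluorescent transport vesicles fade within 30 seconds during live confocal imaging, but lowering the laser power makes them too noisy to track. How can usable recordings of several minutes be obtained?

Your best option is a spinning disk with a sensitive camera, or TIRF for vesicles near the coverslip. Start with 100 millisecond exposures at two frames per second, illuminating only during acquisition.

On a point scanner, keep the power low and open the pinhole to about 2 Airy units. Use a high numerical aperture objective, your most sensitive detector and roughly 130 nanometer pixels. Image one cropped plane, only as often as tracking requires.

If fading persists, switch to mStayGold or HaloTag with a Janelia Fluor dye such as JFX650. Low-fluorescence imaging medium also improves contrast.

Test a short, dim movie in TrackMate before raising the power, since noisy spots often track well. Check that vesicle speeds stay constant throughout, because slowing suggests phototoxicity.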